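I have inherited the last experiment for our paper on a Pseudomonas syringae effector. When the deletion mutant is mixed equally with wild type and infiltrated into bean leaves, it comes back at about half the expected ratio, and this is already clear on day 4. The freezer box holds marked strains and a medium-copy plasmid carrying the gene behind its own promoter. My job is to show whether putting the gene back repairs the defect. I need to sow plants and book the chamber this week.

My first thought is to repeat the day 4 harvest, but that date only tells me when the defect shows. Rescue from a plasmid can come much later, even with the native promoter. It may be undetectable on day 4, missing or partial on day 7, and apparently complete on day 14. Stopping early could make me discard a working construct.

So the schedule matters most. I need harvests during rapid growth, at the start of the plateau and in the late, symptomatic plateau. For bean at 5 × 10⁴ CFU/ml, that means days 4, 7 and 14, which I will check against our wild-type growth curve. I am naming day 14 as the primary endpoint now and sowing accordingly. Evidence for this timing is narrow and the cause is untested, so my own time course must confirm it.

I will keep the native promoter, since constitutive expression may fail to rescue and, if strong, can impair even wild type. Mutant and complemented mutant will each compete separately against wild type at 1:1, with at least three replicates per harvest in each of three experiments.

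I will calculate CI = (test/wild type in the leaf) ÷ (test/wild type in the inoculum), analyze log CI and report confidence intervals. If the complemented index does not significantly exceed the mutant's that day, there is no detectable rescue. Above the mutant's but below 1 means partial rescue. Above the mutant's and indistinguishable from 1 fits full rescue, unless the interval is too wide to tell. The mutant must still be attenuated, so a fading defect needs testing earlier.

I will measure plasmid retention and include an empty-vector control. If rescue never comes, I will compete wild type carrying the construct against plain wild type in leaves and rich medium. A leaf-only cost suggests an infection-specific effect, while a cost in medium suggests general burden. Independent deletions and single-copy chromosomal complementation would follow.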